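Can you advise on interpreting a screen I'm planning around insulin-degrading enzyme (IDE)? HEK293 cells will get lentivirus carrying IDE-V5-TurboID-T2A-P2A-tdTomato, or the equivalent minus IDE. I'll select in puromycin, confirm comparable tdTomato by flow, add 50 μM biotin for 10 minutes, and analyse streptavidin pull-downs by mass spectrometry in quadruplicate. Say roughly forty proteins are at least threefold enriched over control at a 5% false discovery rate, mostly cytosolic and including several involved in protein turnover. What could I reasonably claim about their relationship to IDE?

TurboID labels accessible lysines within roughly 10 nm, and ten minutes allows many fleeting encounters as well as stable contacts. Enrichment therefore measures proximity relative to the free ligase. Biotin supply should not limit it, since 50 μM provides 50 nmol per millilitre against, very roughly, picomoles to tens of picomoles of ligase per million cells.

Incomplete 2A skipping could leave about 54 kDa of tdTomato attached to the ligase. Tandem T2A-P2A should leave only a small fused fraction, perhaps a few to ten percent, and both constructs carry the same junction. A 10% fraction would have to label a protein about twenty times better than the normal product, in the IDE line alone, to generate threefold enrichment. That is an unlikely source of forty hits.

Unequal cytosolic ligase activity deserves more weight. Matching tdTomato matches production, but the separated ligases can have different lifetimes. Free TurboID also enters the nucleus, whereas the roughly 150 kDa fusion should mostly stay outside. With a third to a half of the control in the nucleus, cytosolic labelling could favour the fusion by roughly 1.5 to 2 times. This could help borderline proteins over the cutoff, but a threefold general bias should lift hundreds of cytosolic proteins. Forty hits against a much larger unchanged background would argue for selectivity. A V5 blot and the ratios of ordinary cytosolic bystanders would show the size of any offset.

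The reasonable claim is that these are candidate neighbours of tagged IDE in HEK293 cells, preferentially labelled over free TurboID and consistent with a mainly cytosolic enzyme lying near protein-turnover machinery. Nominally, about two of the forty would be statistical false discoveries. The screen would not establish direct binding, substrate status or a functional role in turnover, which would need follow-up with endogenous IDE.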